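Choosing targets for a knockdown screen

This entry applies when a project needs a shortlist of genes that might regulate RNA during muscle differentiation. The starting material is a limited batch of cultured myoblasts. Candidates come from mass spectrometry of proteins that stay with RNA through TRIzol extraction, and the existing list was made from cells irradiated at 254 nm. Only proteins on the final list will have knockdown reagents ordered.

Rebuild the list with mild formaldehyde, because UV recovers much less protein and undetected binders never get screened.

1. Fix with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench for 5 minutes with 125 mM glycine. Stronger fixation may compromise purity.
2. Extract as before, comparing equal fractions with UV, uncrosslinked and no-RNase samples, since evidence beyond HEK293T cells is lacking. Require RNase-dependent hnRNP C and no actin or histone H3.
3. Confirm important screen hits with UV, because formaldehyde also captures indirect partners.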